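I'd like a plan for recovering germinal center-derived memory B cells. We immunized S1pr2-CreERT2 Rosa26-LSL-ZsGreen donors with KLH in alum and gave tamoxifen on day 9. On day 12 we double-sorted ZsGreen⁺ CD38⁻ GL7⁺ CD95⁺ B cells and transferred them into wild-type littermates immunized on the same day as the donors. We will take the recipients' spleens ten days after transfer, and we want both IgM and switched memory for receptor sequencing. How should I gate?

Most people would simply sort every ZsGreen⁺ CD38⁺ GL7⁻ B cell, and here that is right.

That gate misleads when memory is collected from the mouse that received tamoxifen. There, the driver also marks activated cells that bypass the germinal center (GC), so about half of labeled memory may be GC-independent, even with late dosing, and a division-history reporter is needed to separate them. Your recipients, though, received only purified GC cells and have no reporter of their own. Their green memory cells descend from that graft, so you can proceed as usual.

1. Review the purity records from the donor sort. Labs report mixed results on how much labeling occurs outside GCs, so check for yourself that CD38⁺ cells were excluded.
2. Prepare a cold suspension from each whole spleen and lyse the red cells. Transferred GC cells survive poorly, so expect few descendants, and enrich B cells by negative selection if sorting time is limited.
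3. Block Fc receptors and stain for B220, CD38, GL7, CD95, IgM and IgD. Combine viability dye with CD4, CD8, NK1.1 and F4/80 in a dump channel.
4. Set the ZsGreen threshold using an immunized mouse that received no cells, since autofluorescence matters when events are rare.
5. Select live, dump-negative B220⁺ singlets, and collect all that are CD38⁺ GL7⁻ and ZsGreen⁺.
6. Record IgM and IgD by index sorting, but do not gate on them, because you want unswitched memory too. Leave out antigen bait, which would miss weak binders.
7. Deposit the cells directly into lysis buffer and sequence their receptors, keeping each recipient separate.

You can report these as memory cells derived from transferred GC B cells. No further cross or doxycycline treatment is needed.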